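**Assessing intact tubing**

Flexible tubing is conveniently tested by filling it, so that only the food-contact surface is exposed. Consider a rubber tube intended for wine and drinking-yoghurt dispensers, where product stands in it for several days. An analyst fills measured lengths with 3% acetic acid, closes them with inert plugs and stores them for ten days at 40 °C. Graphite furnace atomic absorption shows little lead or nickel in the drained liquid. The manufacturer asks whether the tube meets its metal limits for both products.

Answering requires a second set of lengths filled with 50% ethanol. What leaves the wall depends on the rubber and the liquid, however the sample is exposed or the extract measured. Certain elastomers that pass easily in acid release enough lead or nickel into ethanol to fail. Extraction of metals bound in organic additives is a possible but unproven explanation. Other formulations lose more lead to acid, so neither liquid can replace the other.

Expose replicate lengths to each liquid for the same time at the same temperature. Prepare blanks and calibration standards to suit each matrix, and establish separate quantification limits. For each element, calculate:

Concentration in use = higher test concentration × (area/volume in use) ÷ (area/volume in the test).

Compare this value with the limit. For product standing in the same tube, the two ratios cancel and the higher reading is used directly.

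Because the agreement between ethanol and real dairy foods is uncertain for elastomers, a commercially important failure should be verified in the product itself.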